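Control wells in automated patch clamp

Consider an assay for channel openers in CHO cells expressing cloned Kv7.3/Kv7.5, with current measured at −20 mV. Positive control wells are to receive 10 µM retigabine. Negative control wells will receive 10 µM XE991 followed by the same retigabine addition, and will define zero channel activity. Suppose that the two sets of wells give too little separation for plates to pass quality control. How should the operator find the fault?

The negative control should be examined before the instrument. This dose of XE991 spares roughly half of the Kv7.3/Kv7.5 current, and retigabine raises what is left above baseline. Large currents in these wells therefore require neither a dispensing error nor a second drug target. A recipe borrowed from Kv7.4, which is mostly blocked and regains little current, can fail for this reason.

The extent of block and rescue is not uniform across laboratories and should be established locally. In a few wells with stable seals, record at −20 mV in vehicle (Iv), in XE991 until inhibition reaches a plateau (Ix), and in XE991 plus retigabine (Ir). Keep the blocker at 10 µM through the final addition. The residual fraction is Ix/Iv. A convenient index of rescue is (Ir − Ix)/(Iv − Ix), which exceeds one when current overshoots baseline.

Where these wells show substantial rescue, stop using the drug combination to define zero. Use vehicle wells as the reference for no opener effect, and recalculate plate quality.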